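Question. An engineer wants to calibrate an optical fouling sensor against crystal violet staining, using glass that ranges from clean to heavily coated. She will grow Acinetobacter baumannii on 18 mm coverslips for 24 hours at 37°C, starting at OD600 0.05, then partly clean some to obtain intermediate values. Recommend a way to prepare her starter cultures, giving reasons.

Model answer. The design states the size of the inoculum but omits its previous living conditions. Such conditions establish states that can last into a later test, however uniform that test is. Mice offer an example: those caged alone before watching others learn a fear subsequently learn it more weakly than those caged in groups, although the cause is unknown.

The starter vessel is the bacteria's home cage. If she shakes it out of habit, her heaviest coating will be comparatively light, and the calibration may miss the upper range she needs.

That direction is a specific fact about A. baumannii. Static starters give much more biofilm on glass than shaken ones diluted to the same OD, probably because still cultures accumulate quorum signals. She should grow a fresh colony in low-salt LB for about 24 hours at 37°C without agitation, keeping vessel and volume constant. She should then mix, dilute promptly to 0.05, and add 3 mL to each well containing an upright coverslip.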